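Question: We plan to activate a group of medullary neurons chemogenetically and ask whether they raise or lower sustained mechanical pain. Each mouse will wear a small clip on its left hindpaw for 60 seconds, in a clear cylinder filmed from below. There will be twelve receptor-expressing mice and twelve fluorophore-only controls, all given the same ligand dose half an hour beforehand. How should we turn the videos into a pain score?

Best answer: Off-target effects of the ligand are the usual concern, but your controls receive it too, so that is covered.

I would think harder about fitting a response that could go either way into a fixed stretch of time. When an animal has several ways to react, time given to one may be taken from another. If it changes its reaction as things get worse, a tally of the milder one can fall at both ends of the scale.

In your assay the conventional tally is licking, and a strongly responding mouse shakes the clipped paw, which probably leaves it less chance to lick. The evidence is limited, but licking during the pinch can drop when pain is heightened as well as when it is relieved. If your neurons promote pain, that score could lead you to call them analgesic.

So time shaking as well as licking, and keep going after the clip comes off, when sensitized mice can lick for minutes and controls soon settle. Film a baseline after dosing, the clip minute, and five minutes afterward, checking in pilot animals that this outlasts recovery in controls. Mark the start and end of every episode, and report both seconds and bouts. Prespecify three outcomes: shaking time with the clip on, licking with the clip on, and licking after removal. Read more shaking with prolonged licking afterward as a heightened response, even if licking during the pinch goes down.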